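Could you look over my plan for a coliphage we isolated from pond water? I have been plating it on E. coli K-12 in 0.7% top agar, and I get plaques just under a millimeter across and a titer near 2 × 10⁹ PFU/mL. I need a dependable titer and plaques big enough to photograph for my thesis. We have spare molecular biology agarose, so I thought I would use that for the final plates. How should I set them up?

Make your starting overlay with ordinary bacteriological agar at 0.3%, or 3 g per liter of broth, on a 1.5% base. Your 0.7% recipe may be understating the titer severalfold. Agarose is unlikely to help: at the same low percentage as agar, it can halve plaque width and reduce counts, probably because its stronger gel hinders phage movement.

The evidence covers few phages, so check yours.

1. Plate a single dilution series in 0.2%, 0.3% and 0.5% agar, with duplicate plates, on three independent occasions. Match host density, overlay volume and incubation.
2. Leave plates level for 30 minutes at about 20 °C, and longer for 0.2%. Incubate loose overlays lid-up.
3. Photograph them with a ruler, measure isolated plaques, and calculate PFU/mL as plaques ÷ (mL plated × dilution).
4. Find where log titer stops rising as the gel softens. In that range, take the softest overlay that sets reliably and keeps plaques apart.

Report that recipe with your titer. For photographs, sparsely plated 0.2% overlays will probably give the largest plaques.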